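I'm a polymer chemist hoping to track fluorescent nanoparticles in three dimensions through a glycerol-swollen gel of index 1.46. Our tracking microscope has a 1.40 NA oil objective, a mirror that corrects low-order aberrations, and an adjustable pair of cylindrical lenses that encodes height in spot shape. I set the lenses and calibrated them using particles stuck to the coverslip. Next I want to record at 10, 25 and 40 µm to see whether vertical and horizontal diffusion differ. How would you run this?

Give each depth its own lens setting, stronger as you go deeper. Your gel and oil differ in index, and the resulting higher-order spherical aberration remains after the mirror has done its work. Spots lose ellipticity, so the coverslip calibration shrinks vertical steps and can make isotropic diffusion look directional. Recalibration alone leaves you with noisier heights.

Use your current curve of x width minus y width against z as the target. Model the point spread function at each depth from your aperture, wavelength and two indices. Refocus the model and take out only the mirror's corrected modes, keeping everything higher. Then vary the astigmatism, fit the simulated spots with your tracking software, and select the strength that recovers the target curve.

At each depth, correct with the mirror and dial in that strength, recalibrating lateral magnification if the lenses change it. Simulation alone does not validate your lens pair, so step the stage past immobilized particles at those depths. Once fitted shifts match the steps, allowing for focal shift, collect your tracks.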